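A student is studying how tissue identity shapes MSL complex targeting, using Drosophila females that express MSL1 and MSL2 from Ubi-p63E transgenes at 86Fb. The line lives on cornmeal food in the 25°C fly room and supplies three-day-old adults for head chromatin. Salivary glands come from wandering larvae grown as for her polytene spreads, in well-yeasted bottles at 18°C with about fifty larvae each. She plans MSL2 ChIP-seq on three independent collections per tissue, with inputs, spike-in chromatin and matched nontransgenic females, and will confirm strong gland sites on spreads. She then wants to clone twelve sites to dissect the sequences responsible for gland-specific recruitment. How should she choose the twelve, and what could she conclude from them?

The twelve sites will only be informative if their gland preference comes from the tissue. Several possible artefacts are already covered. Inputs account for uneven polytene copy number, nontransgenic females expose antibody background and sticky, highly transcribed regions, and spike-in chromatin tracks differences in recovery.

The two chromatin samples have different histories, however. Heads come from animals raised at 25°C, and glands from animals raised at 18°C. Temperature could alter output from the Ubi-p63E promoter, the turnover of MSL1 and MSL2, and their assembly with roX RNA. This matters because scarce complex concentrates at high-affinity sites on the X, while more abundant complex can occupy weaker sites, including autosomal ones. Cooler growth may also change the chromatin itself. The size and direction of these effects are uncertain, but an apparently gland-specific site could simply be one that is bound at 18°C. Replicates and spike-ins would preserve that difference, and spreads from the same cool bottles would appear to confirm it.

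Cool rearing gives better chromosomes for cytology, but ChIP does not require it, so matching temperatures costs little compared with making twelve misleading constructs. Even then, glands may contain more complex than heads, and binding in a minority of head cells may be diluted below detection.

She should raise the gland larvae at 25°C, at the same low density, for both ChIP and confirming spreads. From those data she should choose twelve sites that are strong in all three gland collections, absent from nontransgenic controls and consistently weak in heads where shared sites are well recovered, favouring isolated peaks that are less likely to reflect spreading. Fragments that reproduce this pattern at a common landing site, and lose it on mutation, would identify sequences needed for preferential recruitment in larval glands over adult heads. Whether that preference arises from tissue-specific factors, developmental stage or complex abundance would remain open.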